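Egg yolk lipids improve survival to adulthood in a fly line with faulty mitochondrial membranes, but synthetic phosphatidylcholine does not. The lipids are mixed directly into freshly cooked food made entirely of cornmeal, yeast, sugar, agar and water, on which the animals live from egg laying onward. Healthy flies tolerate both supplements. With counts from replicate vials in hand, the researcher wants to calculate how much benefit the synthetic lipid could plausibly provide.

Each vial's survival equals baseline plus supplement effect plus noise. A mitochondrial stressor such as nipagin could add an interaction that hides rescue, but this recipe contains no preservative, so ordinary subtraction applies.

The benefit is therefore mean supplemented survival minus mean control survival. Independent variances add, giving a standard error of √(s₁²/n₁ + s₀²/n₀), where s is the standard deviation between vials and n is their number. Form the usual Welch interval. Its upper limit bounds the plausible benefit at this dose. Then proceed to purity, dose, uptake and combinations.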